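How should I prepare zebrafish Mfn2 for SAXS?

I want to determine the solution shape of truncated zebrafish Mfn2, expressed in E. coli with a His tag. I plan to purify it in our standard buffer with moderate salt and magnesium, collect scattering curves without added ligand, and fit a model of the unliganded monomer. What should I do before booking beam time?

First establish what you would be modeling. Truncated human MFN2 prepared this way retains bacterial nucleotide and is mostly dimeric, which would invalidate your fit. Truncated human MFN1 needs no special handling, and yours could resemble either.

Denature a known amount, quantify released GDP and GTP by HPLC, and check native mass by SEC-MALS. If nucleotide appears, try what empties human MFN2, perhaps by loosening binding: 1 M NaCl for lysis and Ni-NTA, overnight dialysis in 800 mM NaCl, and no magnesium until gel filtration. Book your session once both tests indicate empty monomer.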